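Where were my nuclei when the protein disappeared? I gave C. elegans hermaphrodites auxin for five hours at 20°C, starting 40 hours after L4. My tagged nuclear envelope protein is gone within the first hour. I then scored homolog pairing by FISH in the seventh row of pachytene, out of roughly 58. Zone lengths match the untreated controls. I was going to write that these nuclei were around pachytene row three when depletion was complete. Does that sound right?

Counting back one row per hour is standard, though it overstates travel by about half in mid-to-late pachytene. There, across the final 20 rows, speed falls to around 0.8 and then 0.57 rows per hour. Your nuclei were scored about 50 rows before the end, so they never entered that stretch. Four hours without protein means about four rows, and seven minus four puts them at row three. Using the early prophase speed of roughly 1.2 shifts that by under a row. Keep your sentence, including the word "around."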